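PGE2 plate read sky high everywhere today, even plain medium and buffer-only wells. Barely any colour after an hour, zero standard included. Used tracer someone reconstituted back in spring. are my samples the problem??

Probably not. The old tracer is the likely culprit. In a competitive ELISA, weak colour reads as high PGE2, and your zero standard and buffer wells contain no sample, so the detection itself failed. Discard today's numbers.

In order of likelihood:

1. The tracer has died. Reconstituted tracer typically keeps for weeks in the fridge, so make up a fresh vial.
2. Antibody or tracer was omitted or overdiluted. Check the volumes and remake both.
3. The substrate or buffer is bad. Make fresh substrate and use ultrapure water. Azide inhibits HRP, and phosphate inhibits alkaline phosphatase.

For a quick check, put about 5 µL of old tracer directly into fresh substrate, beside new tracer if you have it. If only the new one develops, you have your answer. If neither does, suspect the substrate. If both develop well, look at the antibody, plate or washing.

If you still have the plate and it uses Ellman's reagent, give it another hour or two in the dark, since 60 to 90 minutes is normal. It's only usable if the zero reaches the kit's minimum absorbance and the curve passes.

Before spending more sample, run a strip of blanks, zeros and a few standards with fresh reagents, and replace the kit if that fails. Keep your samples at -80°C meanwhile.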